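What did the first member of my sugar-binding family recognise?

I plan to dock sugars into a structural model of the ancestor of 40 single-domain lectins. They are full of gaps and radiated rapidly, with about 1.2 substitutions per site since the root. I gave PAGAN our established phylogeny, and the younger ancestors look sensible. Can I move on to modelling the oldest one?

Rebuild it first, because spurious residues could reshape your pocket. In families like this, the right guide tree can improve PAGAN's younger ancestors while harming its oldest.

Use MAFFT L-INS-i (`--localpair --maxiterate 1000`), which is usually stronger at the root, and also PRANK, which does profit from receiving your phylogeny. Without trimming, infer marginal ancestors and likelihood-based indels on your established tree. Beware overlong results, since splitting homologous columns seems worse than overmerging them. Dock into both models and treat differing preferences as unresolved. Only simulations support this ranking, so consider simulating your own family.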